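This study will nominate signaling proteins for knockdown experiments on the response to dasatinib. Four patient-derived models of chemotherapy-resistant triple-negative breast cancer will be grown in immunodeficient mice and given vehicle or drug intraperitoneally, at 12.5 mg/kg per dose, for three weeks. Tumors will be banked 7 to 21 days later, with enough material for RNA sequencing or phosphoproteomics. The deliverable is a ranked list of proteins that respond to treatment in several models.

Nominations will rest on phosphotyrosine profiles of the banked tumors. Although dasatinib is cleared rapidly, Src family kinases, their substrates, DDR1 and ephrin receptors remain less phosphorylated in these models over this interval, so profiling will precede any further dosing. Bulk RNA sequencing will not be used for ranking, because late transcriptional responses vary by model and share no gene across all of them.

Three to five flash-frozen tumors per arm per model will undergo isobaric labeling, phosphotyrosine immunoprecipitation and metal affinity enrichment. Regrowing tumors will be included, as they also show the decrease. Tumor size and days since dosing will be recorded.

Channels will be scaled by their medians in the immunoprecipitation supernatant. Sites will be expressed as log2(intensity / mean vehicle intensity) within each model and tested against vehicle with Benjamini–Hochberg correction. Kinase enrichment will assess agreement with dasatinib's known targets.

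Proteins will be ranked by the number of models showing a significant decrease, then by its size. The highest-ranked proteins will go forward to knockdown to test their role in growth.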